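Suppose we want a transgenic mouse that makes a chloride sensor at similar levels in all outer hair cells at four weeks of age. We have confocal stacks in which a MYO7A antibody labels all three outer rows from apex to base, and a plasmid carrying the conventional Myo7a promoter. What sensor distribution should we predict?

The antibody recognizes several isoforms, while the promoter belongs to just one. In any cell, staining is proportional to C + A, where C is canonical MYO7A and A is the remainder, probably made from another start site. Sensor output roughly follows C alone, and a large sum does not imply a large C. The canonical contribution is high in inner hair cells, lower in apical outer hair cells and near zero in basal ones, which should therefore stay dark. Uniform expression requires replacing the promoter, for example with Atoh1-Cre-activated CAG, then checking every turn at four weeks.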